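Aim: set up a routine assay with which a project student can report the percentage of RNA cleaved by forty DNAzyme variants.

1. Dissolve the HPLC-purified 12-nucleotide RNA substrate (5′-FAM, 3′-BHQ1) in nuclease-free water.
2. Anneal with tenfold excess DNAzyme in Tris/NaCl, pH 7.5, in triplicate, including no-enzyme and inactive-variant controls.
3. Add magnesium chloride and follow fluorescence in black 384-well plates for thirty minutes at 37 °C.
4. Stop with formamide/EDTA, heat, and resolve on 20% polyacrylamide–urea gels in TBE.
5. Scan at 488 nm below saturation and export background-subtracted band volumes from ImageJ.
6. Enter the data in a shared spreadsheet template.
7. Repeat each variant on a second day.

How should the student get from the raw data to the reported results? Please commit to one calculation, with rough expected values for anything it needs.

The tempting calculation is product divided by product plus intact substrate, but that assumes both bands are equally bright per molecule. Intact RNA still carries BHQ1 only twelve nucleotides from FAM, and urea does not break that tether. But does the quencher itself survive electrophoresis? Only experiment answers that, and the limited evidence available suggests that BHQ1 can lose most of its quenching in denaturing gels, leaving product only about twice as bright as substrate.

The student would probably see bright no-enzyme bands and might blame a defective probe. If the template assumed tenfold quenching, as seems plausible from solution, a true 50% cleavage would read about 17%, and good variants would look reproducibly poor. Uncorrected, it would read about 67%.

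I would report 100 × P/(P + f × S), using the product and intact band volumes P and S. Run equimolar fully cleaved and intact standards on each gel, and take f as their cleaved-to-intact signal ratio. Expect roughly 2, but use the measured value because probes and gels may differ.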